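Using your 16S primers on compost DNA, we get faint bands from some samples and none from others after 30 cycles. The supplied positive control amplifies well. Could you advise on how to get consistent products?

The most likely cause is humic substances from the compost inhibiting the polymerase, and the first thing to try is diluting the DNA and adding BSA. The positive control shows that the primers and cycling work, and compost is normally so rich in bacteria that 30 cycles should be plenty, even with diluted template.

Choose a few faint and failed samples and run 1 µL of each neat, at 1:10 and at 1:100 in 25 µL reactions containing 0.4 µg/µL BSA. Add a water blank, the positive control alone, and the same amount of control mixed with 1 µL of each neat extract. Stronger bands on dilution, or a weakened control band in the mixture, confirm inhibition. You can then use the dilution that works across most samples, typically giving 1 to 10 ng per reaction.

If dilution isn't enough, particularly with yellow or brown extracts, pass them through an inhibitor removal or PVPP spin column, or switch to an inhibitor-tolerant polymerase. Ethanol precipitation helps little, as humic acids tend to come down with the DNA.

If the spiked reactions amplify normally and dilution only weakens the sample bands, you probably have too little DNA or it is degraded. Measure it with a fluorescent dye assay such as Qubit, because humics inflate NanoDrop readings, and look at some on a gel. For low but intact yields, try 2 to 5 µL of template. Otherwise, re-extract with a soil kit that includes bead beating and inhibitor removal, using only 100 to 250 mg of well-mixed compost. Bead beating matters because compost contains many tough spore formers and actinomycetes, and a dry spin before elution removes ethanol that can also inhibit PCR.

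Raise the cycle number to 35 only as a last step, with an extraction blank alongside, since extra cycles bring up bacterial DNA in reagents. If the products are for community sequencing, keep the cycle number the same throughout and pool triplicate reactions for weak samples instead.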